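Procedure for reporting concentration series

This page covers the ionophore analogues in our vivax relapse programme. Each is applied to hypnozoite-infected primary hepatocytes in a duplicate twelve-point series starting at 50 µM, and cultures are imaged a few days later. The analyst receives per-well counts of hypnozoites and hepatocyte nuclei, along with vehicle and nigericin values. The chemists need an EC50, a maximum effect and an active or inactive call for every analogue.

An automatic fit through every point can make a fully effective analogue look weak and distort its EC50. Toxic concentrations often stall parasite clearance, leaving damaged hypnozoites countable and bending the inhibition curve back down.

1. Plot nuclei alongside inhibition, calculated as 100 × (vehicle − test)/(vehicle − nigericin). This shows whether lost activity tracks host injury.
2. Find the concentration that removes 20% of nuclei, or state a bound. The rebound's size and mechanism are unsettled, so locate it for each analogue.
3. Omit points that are both toxic and rebounding, then fit the sigmoid. Leave them displayed as open symbols so others can audit the choice.
4. If counts rebound over an intact monolayer, inspect precipitation, dispensing and segmentation, because toxicity is then an unsupported explanation.
5. Base the activity call on repeatable inhibition where nuclei are preserved. A threefold gap between toxicity and parasite EC50s is insufficient by itself.
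6. If every dose is toxic, extend the series downward however high the parasite counts remain, as activity may lie below it.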